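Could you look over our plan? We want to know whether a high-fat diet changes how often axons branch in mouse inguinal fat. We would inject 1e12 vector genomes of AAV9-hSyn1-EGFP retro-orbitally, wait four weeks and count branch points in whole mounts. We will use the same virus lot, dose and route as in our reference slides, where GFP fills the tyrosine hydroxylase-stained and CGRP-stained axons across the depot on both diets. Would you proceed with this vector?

Yes, I would. The concern with systemic AAV9-hSyn1 in inguinal fat is that it can leave tyrosine hydroxylase-positive and CGRP-positive axons unlabelled, in which case EF1α is the promoter to try. Because results differ between labs, each group should check its own vector by co-staining. Your reference slides are that check, since they show both classes covered with the lot, dose and route you will use. Changing to EF1α would add non-neuronal background for no needed gain. Inject the cohort with hSyn1 and count branch points as planned.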